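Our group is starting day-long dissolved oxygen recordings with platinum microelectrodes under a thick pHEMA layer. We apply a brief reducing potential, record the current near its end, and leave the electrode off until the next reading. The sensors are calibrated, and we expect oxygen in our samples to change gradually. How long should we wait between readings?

Most people wait a few minutes for oxygen to replenish, but that does not ensure a stable sensor. The pulses themselves can increase the current magnitude. Over a day, expect something like two-thirds extra signal at two-minute spacing, against a few percent at hourly spacing.

Make hourly readings your default. If you need more, keep the interval above kT/E, where k is percentage drift per pulse, T is run length and E is acceptable percentage drift. With k = 0.1, T = 1,440 minutes and E = 5, the minimum is about half an hour.

This proportionality is only loosely established, so check it. Hold oxygen and temperature constant in protein-free buffer for a whole day, with at least three sensors on your proposed schedule and three read hourly. Regress the end-of-pulse current magnitude on time, then calculate k = 100 × slope × interval / initial magnitude. Agreement between the groups supports counting pulses.

If drift is too large, space the readings further apart. Heavily pulsed sensors diverge, so a common correction will serve you badly.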